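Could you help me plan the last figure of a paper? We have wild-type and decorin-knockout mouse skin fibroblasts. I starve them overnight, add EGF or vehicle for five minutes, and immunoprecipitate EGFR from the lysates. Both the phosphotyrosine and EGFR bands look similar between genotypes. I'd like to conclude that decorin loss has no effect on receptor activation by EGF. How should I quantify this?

The standard calculation is phosphotyrosine over precipitated EGFR, but its denominator includes internal receptors that EGF cannot reach. Losing a matrix protein can alter the surface share while leaving the total intact. Half as many exposed receptors, each phosphorylated twice as strongly, would give you matching bands.

1. Repeat the experiment with extra dishes of each genotype. Leave these unstimulated, because EGF drives internalization.
2. Label them with membrane-impermeable biotin, quench, lyse and capture on streptavidin. Confirm that capture requires biotin and excludes cytosolic proteins.
3. Determine S, captured EGFR over a surface control that is stable across genotypes, and T, EGFR in the input. Your immunoprecipitates supply R, phospho/total minus vehicle.
4. Normalize all three to that experiment's wild type. Compute R/S, or R × T/S if totals differ, before averaging replicates.
5. Plot R, S and the corrected value side by side.

Support for this correction comes from limited culture work on one receptor system, so let your own surface blot show whether EGFR shifts. Treat the result as an index, which cannot prove direct regulation.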